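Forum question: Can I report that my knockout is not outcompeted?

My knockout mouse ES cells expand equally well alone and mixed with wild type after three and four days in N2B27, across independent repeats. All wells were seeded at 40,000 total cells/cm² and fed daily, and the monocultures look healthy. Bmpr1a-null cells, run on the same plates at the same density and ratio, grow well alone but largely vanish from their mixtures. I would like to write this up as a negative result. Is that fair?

Best answer: It is fair. A negative result in this assay is doubtful when the culture conditions have switched competition off. Defective differentiating stem cells tend to be cleared best in sparse wells, because killing depends on external L-proline repressing their protective stress response, and crowded wells probably exhaust it. Experience with density varies among laboratories, so you should check that a known loser is removed under your own conditions.

Your Bmpr1a-null wells already provide that check. They had the same density, medium and feeding, and those cells were eliminated. Your conditions therefore support competition, and you have no need to reseed more thinly or adjust proline.

Analyse the counts as usual. For each repeat, divide final knockout numbers by seeded numbers, then compute 1 − (fold expansion with wild type / fold expansion alone). Report the mean and confidence interval next to the Bmpr1a-null value, and state the density and feeding schedule. You can conclude that the knockout showed no detectable elimination through day four under conditions that removed an established loser.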